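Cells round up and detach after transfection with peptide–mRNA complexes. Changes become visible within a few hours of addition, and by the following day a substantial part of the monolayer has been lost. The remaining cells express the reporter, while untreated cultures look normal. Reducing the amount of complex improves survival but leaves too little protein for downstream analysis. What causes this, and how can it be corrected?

The likeliest cause is membrane damage from the peptide, particularly the excess that is not bound to mRNA. Lowering the whole dose cuts the mRNA too, so keep the mRNA constant and titrate the peptide, for example at full, half and quarter amounts. Choose the lowest ratio that still retains the RNA in a gel shift and expresses well. Limit exposure to one or two hours, and transfect at about 80% confluence.

If the full dose is needed, try storing the assembled complexes at 4°C for about a month. WRAP5 particles can become gentler on HeLa cells with age and still express well, possibly because free peptide declines. Other systems may differ, so compare toxicity and expression with fresh complexes on the same plate.

The second possibility is the procedure itself, since serum-free medium, complexing buffer and washes can all detach cells. Keep the complexes below a tenth of the well volume, and use warm medium and coated plates. Try adding them in serum only in a pilot, as it can nearly abolish expression.

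Third is an innate immune response to the mRNA, which usually develops more slowly. Use capped, N1-methylpseudouridine-modified mRNA purified to remove double-stranded RNA.

To distinguish these, compare untreated cells, a full mock procedure, peptide alone, complexes and the same mRNA delivered with a lipid reagent. Measure LDH release at four hours and viability at 24. Early leakage with peptide implicates membrane damage, loss in the mock implicates handling, and later death with both carriers suggests the RNA.

If no condition gives enough protein, switch to an mRNA lipid reagent or electroporation. Also try pooling gently treated wells and harvesting earlier, as expression often peaks within 6 to 24 hours.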